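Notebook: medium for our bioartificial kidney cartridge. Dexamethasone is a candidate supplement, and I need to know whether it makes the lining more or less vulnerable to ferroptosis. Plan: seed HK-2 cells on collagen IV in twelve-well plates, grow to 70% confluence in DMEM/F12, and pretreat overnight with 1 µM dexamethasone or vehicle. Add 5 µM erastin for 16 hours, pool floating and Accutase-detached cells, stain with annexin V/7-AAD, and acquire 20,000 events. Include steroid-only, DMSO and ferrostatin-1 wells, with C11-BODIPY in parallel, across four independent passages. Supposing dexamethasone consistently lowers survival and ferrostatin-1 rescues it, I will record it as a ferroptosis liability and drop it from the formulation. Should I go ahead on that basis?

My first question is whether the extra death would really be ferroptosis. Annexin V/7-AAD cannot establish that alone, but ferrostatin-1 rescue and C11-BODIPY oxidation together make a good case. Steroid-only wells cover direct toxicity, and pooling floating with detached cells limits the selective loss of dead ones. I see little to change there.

Next I ask how much of the response the plan actually sees. Erastin kills slowly as glutathione runs down, so 16 hours probably catches the cultures partway through dying. Four passages would show that this snapshot is reproducible, but say nothing about what follows. My natural expectation would be that an early gap persists or closes, and neither outcome would favour dexamethasone.

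Logic takes me no further, but another outcome has been observed experimentally with this drug pair. In proximal tubular cells, dexamethasone can increase erastin-induced death at 16 hours, yet leave more survivors than vehicle by about 24 hours, because death in the controls overtakes it. The suspected reason is that glutathione loss dominates early, while extra ferritin and less free iron protect later. That mechanism is unconfirmed, and the reversal is known in only one line, but these cells and doses make it a real risk. The planned rule could give the wrong label with every control behaving perfectly.

I would not decide at 16 hours. I would add matched wells at 24 and roughly 32 hours, so that sampling reaches extensive death with erastin alone, and compare steroid with vehicle separately at each time. If the steroid arm stays worse, I would drop it. If the curves cross consistently, I would record a time-dependent effect with late protection and keep dexamethasone under consideration.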